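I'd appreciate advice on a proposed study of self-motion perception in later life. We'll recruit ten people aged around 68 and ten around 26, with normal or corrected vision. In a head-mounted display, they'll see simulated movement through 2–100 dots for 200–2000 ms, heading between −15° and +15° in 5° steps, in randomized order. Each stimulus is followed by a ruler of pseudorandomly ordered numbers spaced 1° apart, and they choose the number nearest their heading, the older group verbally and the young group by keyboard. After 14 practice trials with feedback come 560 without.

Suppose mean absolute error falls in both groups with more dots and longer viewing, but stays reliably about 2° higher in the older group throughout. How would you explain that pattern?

Our readout is the distance between the true heading and a chosen label, so it reflects seeing the flow, remembering a location and reporting it. Improvement with more dots and time tells us that both groups use the motion.

Suppose heading perception were identical. Could trouble with the headset or ruler produce our gap? Older people would have to land two additional labels away on average. Choosing a neighboring label costs at most 1°. Misreading a shuffled number might cost roughly 10°, but we would need that on about a fifth of trials, producing a conspicuous tail of wild errors. Independent reporting jitter would generally produce a gap that shrinks as perceptual noise grows. With corrected vision, practice and spoken answers that remove keyboard demands, reporting trouble this large is unlikely. Because response mode differs by age, a short block locating a static marker is still a useful check: a reporting deficit would preserve the gap, while a heading deficit would not.

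Could older people simply favor straight ahead? Our headings average about 8.6° from center, so we would need roughly a quarter more compression. That would show in signed errors growing toward ±15°, and could itself reflect less certain perception.

The likeliest explanation is a real age-related decline in judging heading from optic flow. Both groups benefit from extra information, but older observers retain a limitation that more dots and time do not overcome within this range. Noisier motion processing or less accurate integration would fit, although these data cannot identify the neural cause.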